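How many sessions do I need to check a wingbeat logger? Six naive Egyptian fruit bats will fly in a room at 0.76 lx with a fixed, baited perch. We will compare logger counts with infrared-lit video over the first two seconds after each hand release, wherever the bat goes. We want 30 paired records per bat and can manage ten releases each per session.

Best answer. Underexposed video would be the natural worry, but your infrared lighting covers it.

You are also giving inexperienced animals a goal with few cues for learning it, which can derail any schedule that depends on their becoming proficient. Naive Egyptian fruit bats may fail to learn a perch's position in light this dim, probably for want of a good view. A study that needs reliable landings should train them in the light first.

Your bats may well not learn it either, but you accept flights wherever they go. The logger and camera observe the same wingbeats, so you can measure their agreement even if no bat finds the food. Keep the room at 0.76 lx and schedule three sessions per bat, with a spare for obscured footage. Compare the counts within each flight, and summarise the differences by bat.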